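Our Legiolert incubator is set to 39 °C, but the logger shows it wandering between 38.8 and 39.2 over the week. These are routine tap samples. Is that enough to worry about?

No, that's fine. The Legiolert potable water protocol calls for 39 ± 0.5 °C for seven days, so 38.8 to 39.2 is comfortably in range and looks like normal thermostat cycling. As long as the logger's calibration is current and it sits near the trays, read and report them as usual, and keep the trace with your QC records.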